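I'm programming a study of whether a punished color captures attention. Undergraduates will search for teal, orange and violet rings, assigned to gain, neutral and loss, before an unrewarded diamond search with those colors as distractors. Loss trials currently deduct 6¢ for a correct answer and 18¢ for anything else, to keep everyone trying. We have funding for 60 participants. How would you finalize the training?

Drop the miss penalty, because it makes finding the punished color worth 12¢ and so rewards attention. Errors and timeouts should pay zero throughout. Make correct loss responses lose 10¢ four times in five and win 10¢ otherwise, with gain reversed and neutral unpaid. Leave these rules unexplained, and expect students largely to keep answering.

Offset their somewhat lower loss accuracy by always showing whichever color has the fewest correct responses. Afterward, ask what drove their earnings. If they deliberately withheld answers, expect loss capture particularly among those who mention color.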